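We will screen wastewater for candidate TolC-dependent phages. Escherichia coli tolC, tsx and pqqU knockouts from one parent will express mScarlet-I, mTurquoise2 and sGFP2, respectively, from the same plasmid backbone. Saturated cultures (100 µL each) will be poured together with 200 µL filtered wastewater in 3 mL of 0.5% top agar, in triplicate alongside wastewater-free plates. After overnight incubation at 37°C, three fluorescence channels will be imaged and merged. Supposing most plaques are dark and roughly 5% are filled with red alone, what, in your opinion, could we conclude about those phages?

A dark plaque means that all three strains were lysed, while a red one means that the tolC knockout grew where both TolC-bearing strains died. The question is whether anything else could produce that local pattern.

The fluorescent proteins differ in brightness, maturation and burden, but they are cytoplasmic and share a backbone, so they are unlikely to alter adsorption. Unequal growth from saturated cultures would tint the whole lawn, as the wastewater-free plates would show. Wastewater detergents, bile salts and any selective antibiotic could harm the efflux-deficient tolC strain, but that would weaken red growth, and cannot explain discrete clearings of the other two colours. Warm, soft agar treats the strains alike, while filtration may lose some phages, changing their proportions without changing plaque colour.

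The deletion itself does more than remove a receptor. Loss of TolC perturbs the envelope and can lower OmpF, so a phage needing another surface component could occasionally spare this strain. A secondary mutation could do the same, although the common parent makes that unlikely. Either would have to block infection strongly enough for red cells to fill a plaque amid abundant phage released by their neighbours. That might account for some hits, but absence of TolC is the more direct explanation.

The red plaques can reasonably be called candidate TolC-dependent phages that need neither Tsx nor PqqU individually. They represent about 5% of plaques recovered on this host background. Purifying them and plating on the parent, the knockout and a tolC-complemented strain would confirm dependence, and an adsorption assay would test whether TolC is the receptor.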